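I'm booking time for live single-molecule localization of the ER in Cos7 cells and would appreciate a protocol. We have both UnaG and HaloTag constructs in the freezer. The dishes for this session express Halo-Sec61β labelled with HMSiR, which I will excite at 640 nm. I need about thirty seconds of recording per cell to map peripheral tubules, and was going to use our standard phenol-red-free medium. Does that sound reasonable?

Yes, use your standard medium. Glucose oxidase, catalase and bilirubin are called for when UnaG is imaged under intense 488-nm light, where oxygen speeds photo-oxidation of its bound bilirubin and unprotected cells can stop moving. These dishes carry HMSiR, which blinks spontaneously through a reversible ring closure and is excited with red light. It has no bilirubin cycle to manage and works in ordinary aerated medium.

1. Wash out unbound dye thoroughly to reduce background.
2. Keep the cells at 37 °C and physiological pH, since pH affects the fraction of dye that is fluorescent.
3. Choose the lowest 640-nm intensity that gives well-localized spots, and record with short exposures. No activation laser or thiol is needed.
4. If spots overlap, label less heavily or use multi-emitter fitting.
5. Correct drift and reconstruct short windows so that tubule motion does not smear the map.
6. Check that the ER still moves afterwards, comparing it with that of unexposed cells, as you would after any laser imaging.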